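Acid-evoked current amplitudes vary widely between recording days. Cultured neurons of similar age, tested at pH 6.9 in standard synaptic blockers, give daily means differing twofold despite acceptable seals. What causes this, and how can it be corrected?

The likeliest cause is small daily differences in test pH. At 6.9, acid-sensing ion channels activate so steeply that 0.1 unit can change the current twofold. Prepare one large batch and check it daily, after adding blockers, at recording temperature with a freshly calibrated meter. Keep calcium constant and the bath at 7.4, since both affect desensitisation. If your blockers include APV, use D-APV every day, since the L-isomer in DL-APV can enlarge these currents.

Next comes variable solution exchange, which blunts the peak. Fix the outlet position and flow rate, and leave 60 seconds between applications. Cultures also differ in expression, so report pA/pF and interleave groups within days.

To distinguish these, add a pH 6.0 step in every cell. A shifting 6.9/6.0 ratio implicates the solutions, slower rise times implicate perfusion, and both amplitudes changing together suggests expression.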